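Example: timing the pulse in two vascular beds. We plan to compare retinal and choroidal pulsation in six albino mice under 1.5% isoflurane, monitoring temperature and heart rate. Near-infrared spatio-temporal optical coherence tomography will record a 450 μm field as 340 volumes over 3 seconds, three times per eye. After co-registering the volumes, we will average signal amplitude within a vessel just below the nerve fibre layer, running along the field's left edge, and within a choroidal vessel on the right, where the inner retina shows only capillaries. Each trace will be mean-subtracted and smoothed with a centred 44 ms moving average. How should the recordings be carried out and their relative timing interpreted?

Volumes arrive every 8.8 ms, so a heart rate of roughly 500 beats per minute gives about 14 samples per beat and 25 beats per recording. The centred five-point average rounds both waveforms without shifting either in time.

Might the choroidal trace be a projection of the superficial vessel? Such artefacts fall beneath the vessel casting them, whereas these regions lie on opposite sides of the field. Only capillaries overlie the choroidal region, and their small blood volume should contribute little, so the traces can be treated as separate signals.

Keep temperature and anaesthesia steady, take both traces from the same volumes, and omit beats disturbed by breathing. Estimate the lag by cross-correlation within half a cardiac cycle, interpolating around the peak. Average the repeats and eyes within each mouse, then report the mean and confidence interval for the six mice, in milliseconds and as a fraction of the cycle. A consistent lag represents a real difference in pulse timing between the sampled retinal and choroidal vessels.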